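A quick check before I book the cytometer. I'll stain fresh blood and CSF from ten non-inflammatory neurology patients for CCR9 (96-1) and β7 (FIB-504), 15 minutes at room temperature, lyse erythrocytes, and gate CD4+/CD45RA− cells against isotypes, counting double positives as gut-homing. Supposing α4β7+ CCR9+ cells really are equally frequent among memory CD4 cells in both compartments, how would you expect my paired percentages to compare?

Let's imagine we finish with a convincing blood–CSF difference that is false, despite clean isotypes. What could they have missed?

First, FIB-504 recognises β7 whether it is paired with α4 or αE. If CSF held extra αEβ7 cells, we could mistake them for gut-homing cells. However, they would have to be CD4-positive, carry CCR9 and lack α4β7 to inflate our count. αE is mainly a CD8 feature and marks only a small minority of CSF CD4 cells. Requiring CCR9 as well should leave very few, against a true population of perhaps a few percent.

Second, our denominator could differ, because monocytes are CD4-dim and often CD45RA-negative. Admitting many would dilute the percentage, but an ordinary lymphocyte scatter gate with CD4-bright selection removes nearly all of them.

Third, CSF gives us few cells. Roughly, 10 mL at one or two cells per microlitre might leave 3,000 memory CD4 events after handling. At 4%, we get 120 double positives, with about 9% relative counting error. Smaller volumes would add scatter without pushing the pairs in one direction, and cell loss only biases us if it favours this subset, which we have little reason to expect.

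So we should expect similar paired percentages, with differences scattered around zero and the CSF values noisier. The higher proportion of memory cells in CSF is already handled by our CD45RA gate. We can book the cytometer, stain the CSF promptly and acquire the whole tube.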